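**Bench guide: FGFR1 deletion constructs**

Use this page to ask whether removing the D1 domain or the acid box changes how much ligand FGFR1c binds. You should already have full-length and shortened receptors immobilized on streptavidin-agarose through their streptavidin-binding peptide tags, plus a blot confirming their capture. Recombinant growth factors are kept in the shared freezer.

1. Choose FGF2, even though it is more basic. FGF1 can adhere to the resin itself and make different constructs look alike.
2. Include an equal portion of receptor-free resin, since elution also releases bead-bound ligand.
3. Give every tube 5 µg FGF2, allowing one hour at 4°C for binding.
4. Clear unbound ligand with 0.3% Nonidet P-40 in lysis buffer, followed by PBS.
5. Compare constructs only if the receptor-free signal is well below the full-length signal. These conditions are only lightly validated, and subtraction cannot reliably correct overwhelming background.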